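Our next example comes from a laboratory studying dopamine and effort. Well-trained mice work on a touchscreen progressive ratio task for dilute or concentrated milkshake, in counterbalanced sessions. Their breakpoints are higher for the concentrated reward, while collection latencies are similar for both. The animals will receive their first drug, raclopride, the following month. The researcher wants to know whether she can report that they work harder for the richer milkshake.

When would we hesitate to lean on task measures like these? We would hesitate if a dopamine antagonist were on board and someone claimed that normal performance meant normal movement. Weak blockade can reduce wandering around the chamber while sparing practised actions, including the trip to collect a reward.

Now look at the calendar. These mice have yet to receive any drug. There is no blockade for a trained response to withstand, and the thing being varied is the milkshake. She can read breakpoint in the standard way.

So take the last completed response requirement in each session, average it within each mouse for each concentration, and subtract dilute from concentrated. Run a paired comparison, with the mouse as the unit, and give the difference with its confidence interval. Counterbalancing has already guarded against order effects. Report collection latency alongside as the customary control.

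If that interval supports the increase, she can write that the mice were willing to work harder for the richer reward. She needs no further activity experiment to say so.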